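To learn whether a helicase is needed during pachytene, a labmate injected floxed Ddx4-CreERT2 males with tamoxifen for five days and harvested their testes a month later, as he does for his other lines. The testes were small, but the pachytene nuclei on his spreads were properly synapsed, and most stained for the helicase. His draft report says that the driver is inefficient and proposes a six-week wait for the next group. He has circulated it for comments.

Spermatocytes can lose a protein within days without dividing, and if they then die unreplaced, the negative fraction peaks early and declines. His small testes may therefore contain mainly cells that escaped deletion, which a longer wait would not fix. He should sample every two days from the last injection through day 8, counting pachytene cells per tubule and scoring helicase staining in sections, since spreads give only proportions. The right harvest is the earliest one at which most pachytene cells are negative and their numbers still approach those of tamoxifen-treated controls.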